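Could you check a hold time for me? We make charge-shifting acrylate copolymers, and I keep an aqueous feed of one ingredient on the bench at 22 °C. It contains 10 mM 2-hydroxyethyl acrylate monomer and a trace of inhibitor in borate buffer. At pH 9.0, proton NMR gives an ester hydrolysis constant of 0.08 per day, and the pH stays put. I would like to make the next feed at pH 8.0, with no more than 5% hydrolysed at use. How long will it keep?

Scale your rate tenfold for the one pH unit, and allow about six days.

That scaling fails for polymers of 2-(dimethylamino)ethyl acrylate. Their esters sit among amino groups, which is probably why lowering the bulk pH protects them so much less than expected. Their hydrolysis also slows with time, probably as carboxylates collect on the chain and repel hydroxide. Your feed, however, contains a small neutral ester with no amino group and no chain on which charge could collect. Between pH 8 and 9, ordinary hydroxide attack dominates, so a single first-order constant will do.

1. Scale the rate as k = 0.08 × 10^(8.0 − 9.0), which is 0.008 per day.
2. Convert the allowance to −ln(1 − 0.05) = 0.051, assuming the fresh monomer is intact.
3. Divide 0.051 by 0.008 to get 6.4 days, and round down for the label.

Keep the temperature the same and check the pH as you normally would, since hydrolysis releases acid. There is no need for a separate early time course or a second slope.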